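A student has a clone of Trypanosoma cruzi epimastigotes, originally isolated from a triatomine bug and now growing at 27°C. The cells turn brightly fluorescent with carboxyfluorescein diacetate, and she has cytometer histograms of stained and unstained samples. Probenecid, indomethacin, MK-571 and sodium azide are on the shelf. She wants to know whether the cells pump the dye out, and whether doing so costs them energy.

Begin with what makes a cell bright. Suppose it holds fluorescence F₀ after loading and exports dye with rate constant k. In a simple first-order model, F = F₀ exp(−kt). An inhibitor blocking a fraction b of export leaves F = F₀ exp(−(1 − b)kt). With equal loading, it follows that:

treated / control = exp(bkt).

If kt is small, even complete inhibition gives a ratio near one. The obvious experiment at 27°C can therefore miss a real pump. Warming probably raises k, although loading may change too, and it can move several times as many treated cells beyond the control range. So detect transport at 37°C, keeping a parallel 27°C arm to describe it at insect temperature.

A small b also hides inhibition, so titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571. Higher doses can be toxic. At each temperature, proceed as follows.

1. Pretreat the energy-depletion samples with 40 mM azide for 60 minutes in glucose-free PBS. Keep them and their controls in PBS, and use RPMI for the transport inhibitors and their controls.
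2. Load one million cells with 5 µM carboxyfluorescein diacetate for 30 minutes, with inhibitor or vehicle. Reserve an aliquot on ice to measure F₀.
3. Spin at 1,000 × g for 10 minutes, resuspend in prewarmed dye-free medium with the same inhibitor, and incubate for 30 minutes.
4. Spin, resuspend in cold PBS and hold on ice until acquisition.
5. Gate at the matched control's 95th percentile and subtract its positive percentage. From medians, calculate treated/control (the inhibition index) and F₀/F (the efflux index).

The derivation assumes living, equally loaded cells, so check viability for every treatment at 37°C and compare the reserved aliquots. Evidence for warming is limited across strains, and the two arms will test it in this clone. Positive results indicate ABCC-like activity without naming a transporter.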